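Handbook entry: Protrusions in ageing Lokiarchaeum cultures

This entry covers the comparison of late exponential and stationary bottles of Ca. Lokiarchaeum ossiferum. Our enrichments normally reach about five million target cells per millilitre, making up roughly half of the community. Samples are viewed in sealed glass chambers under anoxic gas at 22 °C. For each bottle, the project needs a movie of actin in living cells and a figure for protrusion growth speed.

The usual choice is a favourite mammalian probe, but FastAct_X and SiR-actin leave this organism almost dark.

1. Take original SPY650-FastAct, because it labels both cell bodies and active protrusions.
2. Add it at 1:1,000 and incubate anaerobically for three hours or longer, since shorter times are unvalidated.
3. Record at 640 nm to locate actin. Expect the dye to roughly halve growth speed.
4. Measure native speed, as length change over time, in unstained phase-contrast movies from the same bottle.
5. Report the stained-to-unstained ratio, because the slowdown is only loosely known.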